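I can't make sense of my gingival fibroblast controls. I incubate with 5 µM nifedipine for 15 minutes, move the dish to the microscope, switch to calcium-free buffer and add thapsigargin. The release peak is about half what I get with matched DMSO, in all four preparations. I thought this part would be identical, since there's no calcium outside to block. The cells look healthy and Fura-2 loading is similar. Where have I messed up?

You may not have messed up at all. The thapsigargin peak reflects how full the stores are, and nifedipine had 15 minutes to act before you started recording. I'd consider these explanations, in order:

1. Nifedipine changed the stores or baseline during the incubation. It can itself raise calcium in some fibroblasts, even at 1 µM, and partly emptied stores or a raised baseline would shrink your peak. To see whether yours do this, record two drug-free minutes and the whole incubation, alongside DMSO. If calcium rises, nifedipine is unusable as an L-type test here. It could also reduce store filling, so try adding it only at the switch to calcium-free buffer. If the peak recovers, the effect depends on the preincubation.

2. It is affecting store leak or calcium clearance, since 5 µM can have effects beyond L-type channels. Suspect this if late addition still reduces the peak. Try 0.1 and 1 µM, and an unrelated blocker such as 10 µM diltiazem. Agreement supports L-type involvement only if neither raises calcium alone and both block entry evoked by 50 mM KCl, replacing equimolar NaCl.

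3. Release is slower, with the same total amount. Compare areas under your existing traces, and check the resting ratios and raw 340 and 380 signals for an optical effect of the drug.

For the next run, fix the time in calcium-free buffer at about two minutes with 0.5 mM EGTA, because stores drain while you wait. Protect nifedipine from light, including unnecessary UV during focusing, and image the incubation only every 5 to 10 seconds.

If it remains unclear, replace thapsigargin with 2 to 5 µM ionomycin in calcium-free buffer. A smaller response there too would support reduced stored calcium, though not necessarily through channel block.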